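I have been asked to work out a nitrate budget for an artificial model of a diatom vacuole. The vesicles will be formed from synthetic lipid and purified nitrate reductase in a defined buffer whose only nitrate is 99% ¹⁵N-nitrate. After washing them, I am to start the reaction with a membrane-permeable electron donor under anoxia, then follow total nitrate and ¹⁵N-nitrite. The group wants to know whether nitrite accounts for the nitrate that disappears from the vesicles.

My first thought is whether labeled product will represent all the product. In a living marine diatom, starvation and reloading can leave the store only about half labeled, so counting ¹⁵N understates conversion. That takes a supply of unlabeled nitrate, possibly an old store that outlasts starvation, or carryover or seawater nitrate entering during loading.

These vesicles have no earlier contents, because they come into existence in the loading buffer. That buffer's only nitrate is the tracer, so nothing unlabeled can join it during filling either. The enclosed nitrate is 99% labeled, and the ordinary direct comparison is right.

First, I will form the vesicles and pass them through a gel filtration column in nitrate-free buffer of the same osmolarity. This removes the tracer outside without bursting them.

Second, I will distribute the suspension among three anoxic vials, take starting samples, and add the electron donor.

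Third, at each sampling time I will stop the reaction in an aliquot and separate the vesicles from the surrounding liquid. I will lyse the vesicles and measure total nitrate and ¹⁵N-nitrite in both portions, converting concentrations to amounts per vial.

Fourth, I will subtract the nitrate remaining in the vesicles from the starting amount to get the loss. The increase in ¹⁵N-nitrite, inside and outside together, gives the product. The tracer's 1% of ¹⁴N is too little to matter for this question.

Finally, I will express the product as a percentage of the loss. Nitrate appearing in the surrounding liquid counts as leakage, and a shortfall beyond that points to another product or an analytical loss.

I will book the anoxic chamber, run the three vials, and report labeled nitrite against nitrate lost at face value.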